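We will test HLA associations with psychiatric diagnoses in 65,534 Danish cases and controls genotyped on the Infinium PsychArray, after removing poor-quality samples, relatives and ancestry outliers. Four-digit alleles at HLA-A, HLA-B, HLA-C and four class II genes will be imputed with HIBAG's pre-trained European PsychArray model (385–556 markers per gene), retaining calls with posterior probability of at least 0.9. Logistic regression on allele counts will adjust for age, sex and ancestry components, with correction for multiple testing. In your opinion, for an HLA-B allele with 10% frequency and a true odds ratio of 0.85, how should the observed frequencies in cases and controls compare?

Let's start with what perfect typing would give us. If the control allele frequency is 10%, its odds are 0.10/0.90, or 0.111. Multiplying by 0.85 gives 0.0944, which converts to a case frequency of about 8.6%.

Now we ask whether imputation could erase that gap. HLA-B is highly polymorphic, and the model was trained elsewhere. However, we have a European model matched to our array, Danish samples with ancestry outliers removed, and hundreds of markers in a region of strong linkage disequilibrium. An allele at 10% should be well represented in training, and the main difficulties arise with rare alleles. Suppose, pessimistically, that 5% of true copies were missed and replaced by a similar number of false calls. Our odds ratio would move only to roughly 0.86. Hiding the association would take gross error, and reversing it would take errors that differ by diagnosis, which nothing here suggests.

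Next we consider the 0.9 threshold, which may discard a sizeable share of HLA-B calls. It favours easily imputed genotypes, so an allele's frequency among retained samples can shift somewhat. That selection should act similarly in cases and controls, largely preserving the odds ratio. Even if we lose a quarter of the sample, we keep about 98,000 chromosomes. With reasonably balanced groups, the standard error of the log odds ratio is roughly 0.02, against an effect of −0.16. Individual diagnoses with fewer cases will be less precise.

So we should see the allele less often in cases, at about 8.6% against 10% in controls, a gap of roughly 1.4 percentage points. The adjusted odds ratio should be close to 0.85 per copy, with at most slight weakening from imputation error.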